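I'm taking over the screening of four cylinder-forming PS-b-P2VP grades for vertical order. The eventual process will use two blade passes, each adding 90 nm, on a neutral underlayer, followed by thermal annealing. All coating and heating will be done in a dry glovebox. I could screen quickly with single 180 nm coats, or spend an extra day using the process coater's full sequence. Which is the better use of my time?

Humidity is everyone's first concern with P2VP, but the glovebox removes it.

The shortcut substitutes something made all at once for something made layer upon layer. That works if the layers lose their identity before any lasting structure appears. If structure comes first, each layer can select its own arrangement, and the arrangement can then obstruct the mixing that was supposed to make the two routes equivalent.

The additive thicknesses suggest that our first coat survives the second. In PS-b-PMMA, such layering can change the orientation of the entire film, apparently because domains form ahead of boundary healing. It makes PMMA cylinders stand and PS cylinders lie down, so I can't even assume a direction. For PS-b-P2VP this is only a suspicion, but the quick screen might promote a grade that fails in the process, or reject one that would work.

I'll spend the extra day, because two coats may order differently from one of the same thickness and stay that way. For each grade I'll examine a lone 90 nm layer to get a working prediction, then a cross-section of the double coat to see whether its layers register. For the leading grade, I'll also quench double coats and single 180 nm coats below the glass transition at roughly 5, 60, 300 and 1200 seconds, and at the end of our anneal. A lasting difference would suggest kinetic trapping, and I'll use single coats as stand-ins for that grade only if the final cross-sections agree.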